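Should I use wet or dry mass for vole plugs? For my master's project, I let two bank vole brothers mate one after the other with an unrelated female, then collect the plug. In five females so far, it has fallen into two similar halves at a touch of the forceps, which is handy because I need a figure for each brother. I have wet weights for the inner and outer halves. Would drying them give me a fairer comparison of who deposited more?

Neither weight will tell you who deposited more, because two halves need not mean one half per brother. The inner piece of a bank vole plug can contain protein from both males, with the outer piece being merely the remainder of the second male's contribution. Matching halves to mating order would then move some of his material into his brother's column. Drying cannot show how much, and the evidence is too sparse to offer a standard adjustment.

Save the weights, positions and totals, but leave both brothers' individual masses missing for those five females, and say in your thesis that you excluded them. You can still use them when analysing plug retention, as long as you describe retention scored by sight as unconfirmed.

To compare plug sizes, give each brother a week or more off, pair him with a female of his own, and weigh the result. If extra matings are impractical for some males, use seminal vesicle mass, having first checked that it tracks single-male plug mass in your voles.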